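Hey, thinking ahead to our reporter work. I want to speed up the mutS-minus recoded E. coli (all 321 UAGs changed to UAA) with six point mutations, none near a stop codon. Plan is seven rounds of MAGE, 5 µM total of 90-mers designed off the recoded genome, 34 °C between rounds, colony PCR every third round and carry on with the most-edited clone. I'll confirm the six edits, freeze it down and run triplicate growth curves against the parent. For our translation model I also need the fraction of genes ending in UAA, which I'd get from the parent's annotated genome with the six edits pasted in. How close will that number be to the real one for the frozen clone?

It will most likely be exactly right, and at worst off by a gene or two out of roughly 4,300, which is about 0.02 to 0.05 percentage points on a fraction of around 70%.

Your six edits don't touch stop codons, and the oligos were designed from the recoded sequence, so they can't write the old UAGs back in. The remaining question is spontaneous mutation, since UAA to UAG is a single transition, just the sort of change that losing mutS favours. As a rough estimate, take a few times 10^-8 mutations per base per generation and 100 to 200 generations for the MAGE rounds and colony outgrowths. That gives the frozen clone perhaps ten to a few dozen unplanned mutations across 4.6 Mb. But the roughly 3,000 UAA stops offer only about 3,000 positions where a change would make UAG, so you'd expect a few hundredths of one such event per clone. Including changes to or from UGA, and the occasional frameshift or premature stop, still leaves you at around a gene or two affected. Picking single colonies fixes whichever mutations happen to be there, but nothing in your screen favours altered stops.

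Go ahead and calculate the fraction from the parent's annotation with the six edits pasted in, and use it directly in the translation model.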